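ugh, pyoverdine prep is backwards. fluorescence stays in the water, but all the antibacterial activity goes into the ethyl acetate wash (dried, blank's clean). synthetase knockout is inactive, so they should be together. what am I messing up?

Probably nothing. Pyoverdine belongs in the water, so your antibacterial is most likely a second, less polar compound. The knockout could lose both because pyoverdine affects iron supply and signalling, or because it carries another mutation, commonly in gacS or gacA.

Extract wild type, knockout and knockout grown with a little of your sterile, solvent-free fluorescent fraction, then assay at equal culture equivalents. If feeding restores extractable activity, production probably depends on pyoverdine. If not, complement the knockout, and sequence it if that fails. Test the active extract with and without 100 µM ferric chloride too, since siderophores such as pyochelin enter ethyl acetate, especially from acidified broth.

Keep that wash! Fractionate it on C18, follow the activity, and use LC-MS to find peaks missing from the knockout.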